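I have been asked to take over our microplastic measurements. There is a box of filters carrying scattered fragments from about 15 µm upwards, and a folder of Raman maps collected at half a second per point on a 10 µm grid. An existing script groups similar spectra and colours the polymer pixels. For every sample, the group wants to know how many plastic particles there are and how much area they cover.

The script can only count what it recognises, and half-second spectra from rims will often be unrecognisable. I might be missing half the particles and two thirds of the area. That is too uncertain to correct by, so I will label the old figures probable underestimates.

I need outlines from photographs, with spectra supplying only identity. I will clamp the filters and image them in darkfield, keeping the smallest targets above 50 pixels. After a gentle blur, I will threshold against the Gaussian-weighted neighbourhood mean minus a constant, trying 49 pixels for the large-particle window and 9 for the small. Several hand-marked fields will let me tune count, area and summed Feret diameters, with misses and false hits tallied separately.

Each particle then gets roughly 20 s near its centre, safely on material, and a library search. Some get extra positions to test consistency. Confirmed particles and their optical areas make my totals.

Not every lab sees the same losses, so I will overlay an old map, remeasure what it skipped and calculate its share of the confirmed area.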